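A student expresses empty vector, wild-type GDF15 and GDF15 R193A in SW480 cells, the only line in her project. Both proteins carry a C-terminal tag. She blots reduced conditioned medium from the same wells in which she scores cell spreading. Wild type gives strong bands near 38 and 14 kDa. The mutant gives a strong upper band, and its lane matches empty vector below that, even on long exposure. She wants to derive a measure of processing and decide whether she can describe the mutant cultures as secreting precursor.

Start with how the bands arise. Each chain is made as a precursor bearing one C-terminal tag. An uncut chain carries that tag to the upper band. A cut chain carries it to the lower band, while the released propeptide goes undetected. Reduction separates the dimers, so each chain is counted according to its own length.

Suppose the sample holds U uncut chains and C cut chains. With comparable transfer and detection in the linear range, the precursor signal is P = kU and the mature signal is M = kC, where k is the signal per chain. The constant cancels in the ratio, giving:

Processed fraction = C / (C + U) = M / (M + P).

Next, consider what the mutation does to C. It disables the usual cleavage site, but C includes any cut that leaves a mature-sized product. A host able to cut elsewhere can therefore keep C well above zero, and R193A does yield mature-sized protein in Caco-2. This matters when a mutant is assumed to resist cleavage from its design, from lysates, or from its behavior in another line.

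Here the evidence comes from the medium of the very wells being scored. The wild-type lane shows that the blot detects mature protein, and a product cut slightly farther along would also retain the tag. The mutant has no such band, and no second host is involved. The ordinary reading is therefore right.

She should measure both band regions on an unsaturated exposure, subtract the corresponding empty-vector backgrounds, and calculate the fraction for each construct in each replicate. For the mutant, M is indistinguishable from background, so the processed fraction in the medium is negligible. She can describe these cultures as secreting the construct as precursor, within the blot's detection limit, and proceed with her comparison of spreading.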